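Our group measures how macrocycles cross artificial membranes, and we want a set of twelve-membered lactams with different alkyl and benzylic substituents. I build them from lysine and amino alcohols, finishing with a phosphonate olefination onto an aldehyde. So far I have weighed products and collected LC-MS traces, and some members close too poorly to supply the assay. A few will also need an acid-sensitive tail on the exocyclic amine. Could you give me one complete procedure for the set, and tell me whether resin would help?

Work in solution, and give every precursor a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. That position matters most. Chains with two secondary amides close unevenly, and the central amide looks like the natural place to induce a bend. However, its nitrogen is on the carbon next to the aldehyde, where Dmb can block cyclization completely, probably through crowding.

1. Stir Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight, then collect the solid. Use a hood and segregate the cyanide-containing waste. Cbz gives better closure than Boc.
2. Acylate the new secondary amine with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. This intermediate serves your entire set.
3. Couple each amino alcohol with PyAOP and DIPEA, leaving its hydroxyl unprotected.
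4. Oxidize for 90 minutes with 1.2 equivalents of Dess–Martin periodinane in dichloromethane. Wash with thiosulfate and bicarbonate.
5. Deliver the crude aldehyde over two hours into 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine in THF, reaching about 5 mM. Continue overnight at room temperature.
6. Isolate the product, distinguish monomer from dimer by mass spectrometry, and confirm the E-alkene by its roughly 15 Hz vinyl coupling. Leftover aldehyde should prompt a look at nearby bulk.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane leaves a stubborn trace of N-benzyl impurity.
8. Attach the acid-sensitive tails now that the acid treatment is over.

A dimethoxybenzyl-type resin linker on the ε-nitrogen also allows closure, but expect substantial dimer, possibly as much as product.

The contrast between the two sites has little direct evidence behind it. If you change ring size or closure chemistry, run both placements and an unsubstituted control on a small scale.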